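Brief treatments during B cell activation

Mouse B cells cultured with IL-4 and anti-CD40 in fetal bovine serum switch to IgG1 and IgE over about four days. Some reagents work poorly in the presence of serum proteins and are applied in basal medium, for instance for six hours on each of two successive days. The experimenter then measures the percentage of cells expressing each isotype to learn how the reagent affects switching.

Most people first keep the stimuli and 2-mercaptoethanol in the basal medium and accept it if IgG1 looks normal. That check misses a selective loss of IgE. Serum also contributes glucocorticoids, whose absence for just two six-hour periods reduces IgE switching with little change in IgG1.

Supplement each period with corticosterone or dexamethasone, initially at 100 ng/mL, then wash and restore serum. The steroid replaces the lost activity without contributing protein.

Because this dose is only a starting point and excess can lift IgE above normal, titrate it. Distribute each animal's cells among continuous serum, basal medium periods, and supplemented periods, with identical washes and solvent. Remove surface-bound IgE with 0.1% trypsin for one minute, quench in cold serum, fix, and stain intracellularly for both isotypes. Divide the IgE gained through supplementation by the IgE lost through withdrawal, and adopt the dose giving a ratio near one. Apply it equally to reagent and control wells. Other species require their own validation.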